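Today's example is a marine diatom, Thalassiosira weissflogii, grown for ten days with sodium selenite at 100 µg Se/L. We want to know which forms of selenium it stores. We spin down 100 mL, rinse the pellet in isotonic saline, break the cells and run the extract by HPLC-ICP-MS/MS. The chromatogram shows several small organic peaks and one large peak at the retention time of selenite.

Before you conclude that diatoms stockpile selenite, ask where that selenite was sitting. Saline dilutes the medium between cells, but it can leave selenite attached to their surfaces. Break the cells, and outside and inside become one peak.

So put phosphate in every wash. It probably competes for those surface sites, and it largely spares organic selenium. Use ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Harvest at 5,700 × g for 20 minutes, then resuspend and pellet three times at 3,800 × g for 10 minutes, all at 4 °C. Freeze immediately in liquid nitrogen.

How will you know it worked? A clean saline rinse cannot tell you, because bound selenite may never enter it. Look in the cell extracts. The evidence covers few species, so split a culture and try one, two and three washes, with and without phosphate. Per cell, selenite should level off while the organic peaks hold. Call whatever remains putative, wash-resistant selenite.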